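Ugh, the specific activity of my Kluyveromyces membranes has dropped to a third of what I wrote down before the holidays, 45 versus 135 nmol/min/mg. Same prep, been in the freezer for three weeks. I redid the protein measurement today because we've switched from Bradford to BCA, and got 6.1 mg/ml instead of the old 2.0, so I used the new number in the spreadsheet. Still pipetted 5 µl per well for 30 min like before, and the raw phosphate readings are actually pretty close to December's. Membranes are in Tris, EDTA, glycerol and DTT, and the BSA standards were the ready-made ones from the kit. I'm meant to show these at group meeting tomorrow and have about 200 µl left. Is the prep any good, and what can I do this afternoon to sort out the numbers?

Your prep is almost certainly fine. The protein estimate tripled while the phosphate readings held steady, which explains the whole drop. DTT reduces copper in the BCA assay, inflating the reading, and the kit standards don't correct for that.

This afternoon:

1. Run BCA on storage buffer alone, diluted like your sample. Strong colour confirms interference, although subtracting it is only a rough correction.
2. Repeat the Bradford in triplicate with buffer-matched standards. About 20 µl of membranes is plenty.
3. If you have no Bradford reagent, TCA-precipitate 20 µl and the standards, redissolve in SDS with dilute NaOH, and repeat the BCA.

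For tomorrow, use 2.0 mg/ml for both dates, giving about 135 nmol/min/mg, and label it as Bradford-based. Even without DTT, the two methods can disagree, so stick to one for comparisons.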